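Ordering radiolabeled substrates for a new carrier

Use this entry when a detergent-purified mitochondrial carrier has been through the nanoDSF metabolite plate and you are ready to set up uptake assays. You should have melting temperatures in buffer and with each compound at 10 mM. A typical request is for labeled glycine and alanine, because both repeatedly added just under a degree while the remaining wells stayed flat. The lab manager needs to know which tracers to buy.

1. Run the hits on carriers with known, unrelated substrates before ordering anything. Glycine and alanine can add about 0.5–1°C nonspecifically at just 10 mM. Even a repeatable pair of similar hits on an otherwise flat plate can arise this way.
2. Use the dicarboxylate, oxoglutarate and phosphate carriers alongside yours, at 10 and 50 mM compound. Match buffer, detergent and lipid where possible, since these affect stability.
3. Subtract each protein's buffer-only melting temperature, because baselines differ. Take errors from separate purifications.
4. Compare proteins at each dose, as nonspecific shifts can also rise with concentration. Avoid a fixed threshold, because the size quoted above rests on few carriers.
5. Buy tracers for compounds that stabilize your carrier alone, or far more than the others. This can include glycine or alanine, which some carriers do transport. If nothing passes, record no convincing candidate and extend the plate, which may lack the substrate.
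6. Measure uptake in liposomes, because selective binding does not prove transport. If the protein cannot be reconstituted, seek genetic or metabolomic evidence.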